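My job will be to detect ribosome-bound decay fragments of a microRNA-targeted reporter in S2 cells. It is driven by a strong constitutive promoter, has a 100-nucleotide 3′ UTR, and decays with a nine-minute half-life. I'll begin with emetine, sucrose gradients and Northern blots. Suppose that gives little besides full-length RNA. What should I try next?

I would be taking a snapshot of turnover with synthesis still running. Whenever losses are made good immediately, the starting form stays plentiful and its short-lived breakdown products remain a sliver of the total. Here the promoter replaces each message that the nucleases take. A nearly bare lane under the main band therefore wouldn't tell me that fragments never ride on ribosomes.

Loading more would increase both species together. Depleting a nuclease or inserting a structure to stall it might build up fragments, but would change the decay that I want to observe. It makes more sense to remove the supply, even though my instinct is to protect the signal.

My next attempt will be about one half-life without transcription, followed by emetine to hold the ribosomes on messages that are partway through decay. That means 5 µg/mL actinomycin D for nine minutes, then 100 µg/mL emetine added directly, and harvest ten minutes after that. I expect the wait to cost around half the full-length RNA.

I can't predict how large the gain will be, so I'll run a four-minute wait and emetine alone in parallel. After checking that actinomycin D hasn't altered the polysome profile, I'll pick the condition with the most 3′-only fragment per intact message that still gives a clear blot.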